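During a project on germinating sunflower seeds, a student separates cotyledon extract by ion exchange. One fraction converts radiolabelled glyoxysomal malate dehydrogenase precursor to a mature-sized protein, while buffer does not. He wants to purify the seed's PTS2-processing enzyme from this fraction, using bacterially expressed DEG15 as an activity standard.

Question 1. Has he located the processing enzyme?

He cannot tell yet. This precursor is so easily cut at its maturation site that an unrelated cysteine endopeptidase, or DEG15 in its general protease mode, yields the same product. Following that band could lead him to purify the wrong activity.

Question 2. How should he choose a fraction?

He should incubate fresh fractions with labelled thiolase and glyoxysomal citrate synthase precursors, alongside buffer controls and mature markers. He should pursue only those that produce discrete mature forms of both, absent from the controls. Less processing in 2.5 mM EDTA/EGTA than in 2 mM calcium plus calmodulin would strengthen the case, although he must still identify the protein responsible.

Question 3. Can he rely on his proposed standard?

He can do so only if it meets the same requirement. Soluble bacterial DEG15 may cleave malate dehydrogenase yet process neither deciding substrate, even when given calcium and calmodulin. Evidence for the assay is narrow, so authentic plant DEG15 dimer is the better way to check that his conditions work.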